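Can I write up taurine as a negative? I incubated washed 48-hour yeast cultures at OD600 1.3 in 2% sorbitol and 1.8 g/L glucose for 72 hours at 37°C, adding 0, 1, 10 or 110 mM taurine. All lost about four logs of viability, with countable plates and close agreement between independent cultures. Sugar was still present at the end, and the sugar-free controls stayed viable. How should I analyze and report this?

Yes, the ordinary analysis is appropriate here.

Negatives in this assay become doubtful when the glucose far exceeds what full killing requires. The conventional 2%, or 110 mM, can mask several logs of rescue that would be visible near 10 mM, where killing tends to level off. Your 1.8 g/L is already 10 mM, so you did not use that excess. The 2% in your recipe is sorbitol, which provides osmotic support. You also covered a wide range of taurine concentrations and stayed above the plating limit.

For each culture, calculate survival as final colony-forming units divided by initial colony-forming units. At each taurine concentration, take log10 of treated survival divided by matched untreated survival. Report the mean and its 95% confidence interval across independent cultures. The upper bound tells readers how much modest protection remains possible.

If those intervals sit closely around zero, write that taurine at 1–110 mM gave no detectable protection in 10 mM glucose, state the strain and conditions, and move on to your next compound.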